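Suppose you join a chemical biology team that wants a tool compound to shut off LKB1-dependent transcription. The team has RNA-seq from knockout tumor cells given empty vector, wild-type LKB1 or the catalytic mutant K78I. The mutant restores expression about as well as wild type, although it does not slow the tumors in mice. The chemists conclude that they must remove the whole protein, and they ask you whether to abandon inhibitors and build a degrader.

A pattern like this can appear when different outputs need different amounts of one enzyme's activity. K78I is thought to run at about ten percent of normal. That can be too little to restrain a tumor, yet enough for almost the whole expression program, and for anti-PD-1 sensitivity too. So the failed growth rescue never proved that the enzyme was off, and the argument for a degrader has lost its premise.

How would you advise them? Begin with the step that matters most, which is to make D194A. Without its magnesium-binding aspartate, the kinase is inactive. Express it beside the original three conditions, with equal amounts of each LKB1 protein.

Next, measure phospho-SIK or phospho-AMPK relative to empty vector. Spike decreasing amounts of wild-type lysate into knockout lysate to prove that you can see less than ten percent of the usual signal.

Then score rescue. Take mutant minus empty vector, and divide by wild type minus empty vector. Do it once for growth and separately for the log expression of genes that wild type clearly moves. Remember that a weak enzyme can score near one if the response saturates.

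Now read both mutants. If both restore transcription, you have support for kinase independence and a reason to degrade the protein. Where neither rescues, more activity is probably required. But expect D194A to resemble the knockout transcriptionally while K78I rescues, which suggests that a little catalysis is sufficient.

Finally, make sure D194A still reaches the right compartment and binds its partners, since a broken scaffold would also fail. Restoring expression with a constitutively active substrate would reinforce your reading.

Notice what this means for the chemists. An inhibitor could work, but even ninety percent inhibition might leave transcription running, and incomplete degradation might do the same. That threshold is only inferred, so have them titrate activity against expression before setting a potency goal.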